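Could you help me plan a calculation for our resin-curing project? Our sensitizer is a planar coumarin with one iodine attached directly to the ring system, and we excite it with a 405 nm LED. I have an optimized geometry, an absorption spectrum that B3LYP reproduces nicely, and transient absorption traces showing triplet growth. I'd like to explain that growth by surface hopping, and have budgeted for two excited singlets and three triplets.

Expect to need more states, and probably another functional. Low ππ* states barely couple to each other. Iodine acts through high lone-pair (nπ*) charge-transfer states, which your spectrum doesn't test. B3LYP can underestimate them by more than 1 eV, exaggerating their mixing. Here is my plan.

1. Obtain an ADC(2) reference, starting with ten roots of each spin. Extend it until you see the iodine nπ* and lowest C–I σ* excitations.
2. Run your candidates with the same triple-zeta basis and pseudopotential, including hybrids near 50% exact exchange. Use Tamm–Dancoff if your trajectories will.
3. Pair states by orbital character, and list their energies and spin–orbit couplings.
4. Eliminate any functional that badly lowers the nπ* or σ* states, whatever its spectrum looks like. This step matters most. Rank the survivors across both spins.
5. Carry the strongly coupled upper states into the trajectories, after rechecking them along S1 relaxation and out-of-plane bending.

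Keep B3LYP for simulating absorption. Support for this approach is narrow and comes from BODIPYs, so let your coumarin's own ADC(2) results decide.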